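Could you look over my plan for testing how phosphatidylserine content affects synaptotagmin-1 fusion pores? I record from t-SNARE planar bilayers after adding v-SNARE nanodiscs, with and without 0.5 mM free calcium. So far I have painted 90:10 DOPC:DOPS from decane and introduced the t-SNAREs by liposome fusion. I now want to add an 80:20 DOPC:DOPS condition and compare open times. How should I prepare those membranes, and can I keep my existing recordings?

Paint them from decane just as before, and keep your recordings. Painting becomes a problem when a required lipid will not dissolve, as happens with saturated DPPS. The membrane may then fail or contain less of that lipid than intended, which justifies drying an aqueous suspension over the aperture and adding decane afterward. Your mixtures contain only DOPC and DOPS. Both are unsaturated and dissolve in decane at ordinary painting concentrations, so that concern does not apply.

Combine the chloroform stocks at the new mole ratio, remove the solvent, and dissolve the film in decane at your current total lipid concentration. Paint the aperture, follow thinning by capacitance, and fuse in the t-SNARE liposomes. Wash out the cis chamber and wait for a quiet baseline before adding nanodiscs. If several pores open together, reduce the t-SNARE.

Hold buffers, voltage and protein batches constant, and intersperse some fresh 90:10 recordings to catch drift. Summarize open times for each independent bilayer, then compare the calcium response between the two compositions.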